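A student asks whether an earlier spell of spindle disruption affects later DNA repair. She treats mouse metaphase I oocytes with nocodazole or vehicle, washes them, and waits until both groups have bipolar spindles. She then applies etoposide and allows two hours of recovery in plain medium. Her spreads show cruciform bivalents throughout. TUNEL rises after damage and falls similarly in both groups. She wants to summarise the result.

**When would falling TUNEL be misleading?**

It can mislead when damaged oocytes recover without microtubules, because their bivalents become disorganised and remaining breaks probably escape labelling.

**Does that describe these oocytes?**

No. Their spindles had reformed before etoposide was added, and their bivalents kept their shape, so the intensities can be compared as usual.

**How should she report them?**

She should subtract each group's undamaged baseline, divide the recovered signal by the freshly damaged signal, and compare across replicates. Both groups show repair, with no evident effect of the earlier treatment.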